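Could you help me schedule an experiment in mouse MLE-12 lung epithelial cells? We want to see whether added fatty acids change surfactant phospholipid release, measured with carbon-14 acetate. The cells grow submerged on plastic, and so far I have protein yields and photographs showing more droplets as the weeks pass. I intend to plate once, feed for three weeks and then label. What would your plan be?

Labelled lipid reaches the medium both when living cells secrete it and when dying cells lose membrane, and culture age can shift that balance. In unsplit human A549 monolayers in DMEM, secretion per unit protein is highest near day 7, while phosphatidylglycerol synthesis fades to almost nothing by day 25. Droplets, halted division and renewed SP-A make those failing cultures look mature. The dates may not transfer to MLE-12, so find your own window before committing to three weeks.

1. Plate sparse, matched dishes for harvest on days 4, 7 and 10, plus your proposed day 21.
2. Give each 0.5 µCi/mL labelled acetate in serum-free medium for its final 48 hours.
3. Multiply extracted lipid counts per mL by medium volume, then divide by cell protein.
4. Measure cellular phosphatidylglycerol counts by thin-layer chromatography.
5. Test unlabelled companions with annexin V and propidium iodide.

Run the fatty acid experiment at the age that combines strong output with good survival, however many droplets appear later.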